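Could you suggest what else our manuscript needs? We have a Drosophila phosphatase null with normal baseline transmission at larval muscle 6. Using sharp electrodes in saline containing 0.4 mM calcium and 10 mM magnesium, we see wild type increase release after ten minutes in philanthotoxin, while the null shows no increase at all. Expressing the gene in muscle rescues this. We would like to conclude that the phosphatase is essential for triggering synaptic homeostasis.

Your rescue shows where the phosphatase acts, but your claim depends on what happens at physiological calcium. A mutant can trigger homeostasis properly, show none of it at 0.4 mM, and compensate at 1.5 mM.

Make that retest your priority. Keep magnesium at 10 mM and record treated and untreated larvae of both genotypes at 1.5 mM calcium. Move to two-electrode voltage clamp, or nonlinear summation may conceal a deficit. Divide mean evoked by mean miniature amplitude, and ask whether toxin raises this ratio within each genotype. Compare untreated release too, since a baseline defect may emerge.

Should the null recover, fill in 0.5, 0.7 and 1.0 mM, as the change can be abrupt. Next, apply toxin at 0.3 mM and record straight after changing to 1.5 mM. Full compensation argues that the trigger worked and expression has become calcium-sensitive. A GluRIIA double mutant that compensates only in high calcium would strengthen that reading.

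Persistent failure alongside compensating controls supports a requirement across the tested concentrations, without singling out the trigger.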